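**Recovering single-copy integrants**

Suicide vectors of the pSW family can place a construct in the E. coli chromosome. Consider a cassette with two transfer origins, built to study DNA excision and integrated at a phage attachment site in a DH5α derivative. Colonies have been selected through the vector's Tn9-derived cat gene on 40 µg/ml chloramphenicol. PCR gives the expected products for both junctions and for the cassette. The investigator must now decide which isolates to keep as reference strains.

Correct junctions and an intact cassette do not establish that the rest of the vector is unchanged. Chloramphenicol can select integrants in which host IS10 has moved between the cat promoter and coding sequence, about 50 bp before the start codon. Outward-facing promoters in the element probably help a lone cat gene provide enough resistance. IS10 has been reported in DH5α despite its listed genotype, and PCRs that do not span this site miss the insertion.

Begin by selecting at about 10 µg/ml, in both agar and broth, from the moment the DNA is introduced. Even 25 µg/ml should not be assumed safe. Verify that the parental strain is suppressed, and go higher only as needed. Limit subculturing, retain the input DNA, and consider a recipient verified to lack IS10.

Next, screen every candidate. This is essential in single copy, where more than half of the isolates may carry the element even under mild selection. Amplify across the cat promoter, using the input DNA as a reference:

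Affected product size = designed product size + 1.3 kb.

Sequence enlarged products to identify IS10 and its flanking 9 bp duplication. Check the delivery plasmid too, by releasing its insert with enzymes that do not cut IS10. An affected preparation shows a normal insert with a longer backbone, and a mixed one shows both backbones.

Keep only unaffected isolates and grow them at the low dose. If there are none, repeat the integration, since lowering the dose afterwards will not remove the element. Examine each cassette variant separately.

Evidence for the best dose is limited, and other cat cassettes are untested. To assess a construct, propagate it at 10 and 40 µg/ml with daily 1:1000 dilutions for six days. Compare daily samples with the starting material and a stable control, using promoter PCR for integrants and miniprep digests for plasmids.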